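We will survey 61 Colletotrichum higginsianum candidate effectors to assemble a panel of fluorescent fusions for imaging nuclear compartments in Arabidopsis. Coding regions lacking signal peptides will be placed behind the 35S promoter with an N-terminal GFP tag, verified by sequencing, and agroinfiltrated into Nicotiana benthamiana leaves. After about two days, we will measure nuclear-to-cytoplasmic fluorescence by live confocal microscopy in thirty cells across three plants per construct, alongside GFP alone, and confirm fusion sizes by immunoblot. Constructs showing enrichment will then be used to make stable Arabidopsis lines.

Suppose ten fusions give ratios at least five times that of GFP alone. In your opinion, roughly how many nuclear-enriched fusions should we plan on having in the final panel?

The panel size depends on how well enrichment in Nicotiana benthamiana carries over to Arabidopsis. A fusion could lose its localization if it relied on a binding partner present only in the screening host. However, importins, the Ran system and the nuclear localization signals they act on are strongly conserved among flowering plants. These effectors also come from a fungus that infects Arabidopsis, so relevant partners are, if anything, more likely to be present there. An individual exception or a changed subnuclear pattern is possible, but several independent species-specific failures are unlikely.

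Passive entry is another consideration, since many small effector fusions can diffuse through nuclear pores, as can cleaved GFP. Diffusion would produce a ratio near that of GFP alone, however. A ratio at least five times higher requires active import or retention, and the immunoblots check that the signal belongs to an intact fusion. That margin also leaves room for enrichment to weaken considerably in another host while remaining obvious.

Stable expression adds a practical risk, because a constitutively expressed effector can impair growth, and 35S transgenes can be silenced. Silencing usually varies among insertion events and is handled by screening several independent lines. Losing a construct altogether would require that no viable line express enough to image. That may happen occasionally, but concentrated nuclear fluorescence is detectable at modest expression, and nothing given suggests widespread toxicity.

The sensible plan is therefore for about ten nuclear-enriched fusions, with perhaps one or two lost during line production. All ten should go forward, with localization confirmed in several independent Arabidopsis lines for each.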